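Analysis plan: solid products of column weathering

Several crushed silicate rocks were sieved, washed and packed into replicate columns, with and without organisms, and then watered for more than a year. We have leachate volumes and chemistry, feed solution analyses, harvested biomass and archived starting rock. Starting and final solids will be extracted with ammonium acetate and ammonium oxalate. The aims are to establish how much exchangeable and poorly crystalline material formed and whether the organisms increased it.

Subtracting the starting rock's yield would understate secondary formation and could make it appear negative. Freshly crushed rock, especially basalt, can give up more to both reagents than it does after many months of weathering, even if wet sieved and repeatedly rinsed. Fines and damaged surfaces probably dissolve in the extractants, and leaching removes that reactivity. The difference therefore equals new secondary material minus lost initial extractability. The grinding explanation is inferred, and no transferable correction factor is available.

1. We will extract all solids identically. Each pool, in moles, will be (extract molarity − reagent blank molarity) × extract volume in litres × column dry mass / subsample dry mass.

2. Initial and final pools will appear side by side, labelled acetate-extractable and oxalate-extractable. Their difference will be called a net change in extractability. A negative value will not be read as an absence of precipitation.

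3. The primary comparison will be the mean treated pool minus the mean pool of replicated organism-free columns of the same rock, leached equally long. These controls have also lost initial reactivity. We will report the difference, with its uncertainty, as a relative effect.

4. Minimum element release will be cumulative leachate export, less inputs, plus biomass uptake. Changes in extractability will stay out of this sum because negative values would cancel real dissolution. Extractable pools can be around ten times larger, so a modest background shift could rival the whole release.

5. We will inspect the leachate record for an early pulse, consistent with loss of highly reactive material. Any solids sampled after it will be considered as an alternative baseline, although this is untested and misses early precipitates.

6. Before claiming secondary phases, we will compare extract element ratios with primary minerals and glass and examine grain surfaces. Supersaturation alone will not suffice. Without independent support, formation will be reported as unresolved, with final pools as upper bounds on the secondary material these reagents recover.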